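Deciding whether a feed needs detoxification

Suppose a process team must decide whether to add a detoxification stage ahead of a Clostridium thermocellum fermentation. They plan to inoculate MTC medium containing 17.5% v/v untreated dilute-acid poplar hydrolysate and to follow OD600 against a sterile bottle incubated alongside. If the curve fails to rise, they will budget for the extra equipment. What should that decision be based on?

The decision needs evidence about cells, and OD600 also includes dissolved color. C. thermocellum can fade this medium until cultures read below the blank, as negative readings and visual impressions, though no color measurements, indicate. For a flat curve, promptly compare culture and blank supernatants against water, spinning them without air exposure. With a lighter culture supernatant or a negative curve, first try following whole-sample OD minus its own supernatant OD, a correction untested here. Confirm any rise by cell counts, and budget for detoxification only when the failure to grow survives these checks.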